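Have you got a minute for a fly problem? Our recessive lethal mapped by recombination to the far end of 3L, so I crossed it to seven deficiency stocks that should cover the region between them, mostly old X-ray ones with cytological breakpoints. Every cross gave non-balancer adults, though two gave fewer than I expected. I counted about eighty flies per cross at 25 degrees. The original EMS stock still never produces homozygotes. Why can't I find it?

My bet is that your lethal sits in a gap. Cytological breakpoints are approximate, and the very tip is easily missed. Try molecularly defined DrosDel, Exelixis or BSC deficiencies, extending proximally too, since mapping near a chromosome end is imprecise.

The two low counts could be chance or sickly stocks, but you might have a semilethal, with a second EMS lethal keeping your stock free of homozygotes. Repeat those crosses to about 300 flies, using the unmutagenized parental chromosome as a control and expecting a third to be non-balancer. Check each deficiency against a known lethal it should uncover, too, as old stocks can be wrong.

If everything still complements, remap using a cleaned-up recombinant chromosome, sequence heterozygotes against the parental strain, and test candidates against existing alleles.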